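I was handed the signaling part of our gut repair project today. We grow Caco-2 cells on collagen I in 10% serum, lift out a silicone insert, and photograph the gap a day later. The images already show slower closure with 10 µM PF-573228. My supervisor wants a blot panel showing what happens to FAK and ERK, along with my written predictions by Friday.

My instinct is to predict lower ERK phosphorylation, or little change if serum buffers it. But in Caco-2 cells it can climb above vehicle within an hour and approach double by 24 hours, despite reduced FAK phosphorylation and movement. I will predict a rise, then check, because labs using other cells see decreases or no change. I need one-hour and 24-hour lysates with time-matched vehicle. I will express each kinase's phospho/total ratio relative to vehicle and test in both directions. FAK-pY397 will tell me whether the drug worked.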